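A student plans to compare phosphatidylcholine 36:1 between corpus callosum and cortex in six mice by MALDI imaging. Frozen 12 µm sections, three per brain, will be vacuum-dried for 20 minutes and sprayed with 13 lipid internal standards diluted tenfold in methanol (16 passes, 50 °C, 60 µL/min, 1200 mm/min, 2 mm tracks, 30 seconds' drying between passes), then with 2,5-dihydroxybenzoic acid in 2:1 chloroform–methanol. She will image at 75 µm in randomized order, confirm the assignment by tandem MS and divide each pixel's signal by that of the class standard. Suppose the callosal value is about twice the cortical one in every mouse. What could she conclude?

The measured quantity is the ion signal at the mass of PC 36:1 relative to a sprayed phosphatidylcholine standard. If the two regions really contained equal amounts, a twofold difference would have to come from unequal ionization, unequal extraction or another ion at that mass.

White and grey matter do differ in ion suppression and salt content. However, a standard with the same headgroup experiences nearly the same suppression and adduct formation in each pixel, so dividing like adduct by like adduct removes most of this effect. Extraction is less fully corrected, because the standard arrives on top while the endogenous lipid must leave the tissue. Still, methanol and chloroform–methanol extract phosphatidylcholine well from thin sections. Any shortfall is likelier in compact myelin, which would shrink the callosal excess.

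Overlapping ions also deserve a look. The second isotope peak of PC 36:2 lies close to protonated PC 36:1 at m/z 788.62, but carries only roughly 12% of its parent's intensity. PC 36:2 would have to be several times more abundant than PC 36:1 to create the result, which is unlikely in brain. Sodiated PC 36:1 nearly coincides with protonated PC 38:4, so the protonated or potassiated ion is the better choice. The planned tandem MS supports the class assignment, and an isomeric odd-chain phosphatidylethanolamine should be minor.

She could conclude that PC 36:1 is about twice as abundant per unit area of section in corpus callosum as in cortex, which fits its known enrichment in myelin. With equal section thickness, this approximates a difference per tissue volume. The conclusion applies to the sum composition, probably mostly 18:0/18:1, and does not by itself establish chain positions or the lipid's share of total phosphatidylcholine.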